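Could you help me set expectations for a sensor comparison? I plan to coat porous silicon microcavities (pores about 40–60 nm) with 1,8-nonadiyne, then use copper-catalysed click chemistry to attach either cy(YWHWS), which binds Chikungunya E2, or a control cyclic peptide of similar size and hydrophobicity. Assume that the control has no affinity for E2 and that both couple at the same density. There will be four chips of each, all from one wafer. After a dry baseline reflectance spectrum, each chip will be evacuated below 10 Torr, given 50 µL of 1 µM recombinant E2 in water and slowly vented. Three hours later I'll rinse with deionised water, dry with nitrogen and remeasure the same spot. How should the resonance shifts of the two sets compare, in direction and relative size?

A porous silicon microcavity resonates at a wavelength set by its optical thickness. Protein retained in the dried pores replaces air, raises the effective refractive index and moves the resonance to longer wavelengths. E2 is only several nanometres across, so it can enter 40–60 nm pores, and your 50 pmol, roughly 2 µg, is a reasonable supply for a measurable shift.

Could the vacuum step imitate binding? It removes air so that liquid can fill the pores, but it leaves no lasting optical change of its own, and both spectra are taken dry. Any protein stranded after rinsing should affect both sets similarly, since they share the wafer, handling, peptide density and hydrophobicity. It would add a common background without favouring the binding peptide.

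Expect a clear red shift on the cy(YWHWS) chips and a distinctly smaller one, possibly near zero, on the controls. The exact ratio depends on affinity and background adsorption. Report the difference between the two mean shifts, with the spread across chips, as the specific E2 response.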